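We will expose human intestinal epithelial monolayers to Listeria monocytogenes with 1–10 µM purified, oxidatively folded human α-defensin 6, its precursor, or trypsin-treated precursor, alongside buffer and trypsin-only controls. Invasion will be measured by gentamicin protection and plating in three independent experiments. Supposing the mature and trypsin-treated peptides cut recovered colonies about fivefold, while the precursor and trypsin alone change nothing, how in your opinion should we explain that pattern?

The telling detail is that trypsin makes the precursor active while doing nothing alone, which ties the effect to release of the mature peptide.

Gentamicin protection does depend on intact host cells, since detached or permeabilised cells also yield fewer colonies. For toxicity to explain a fivefold drop, however, roughly four-fifths of the infected cells would have to be lost or made leaky. Folded HD6 has very little membrane-lytic activity, and damage on that scale from 1–10 µM during a short invasion assay is implausible.

The best explanation is that the precursor is an inactive form whose pro region holds HD6 in check, and that proteolysis releases a peptide that reduces Listeria invasion by about 80%. This fits the known behaviour of mature HD6, which self-assembles into fibrous nets that entangle bacteria and keep them from the epithelium, with little direct killing. The colony counts demonstrate activation by cleavage, while trapping is the mechanism inferred from that biology. Such a switch would let Paneth cells store HD6 unassembled and activate it on secretion.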